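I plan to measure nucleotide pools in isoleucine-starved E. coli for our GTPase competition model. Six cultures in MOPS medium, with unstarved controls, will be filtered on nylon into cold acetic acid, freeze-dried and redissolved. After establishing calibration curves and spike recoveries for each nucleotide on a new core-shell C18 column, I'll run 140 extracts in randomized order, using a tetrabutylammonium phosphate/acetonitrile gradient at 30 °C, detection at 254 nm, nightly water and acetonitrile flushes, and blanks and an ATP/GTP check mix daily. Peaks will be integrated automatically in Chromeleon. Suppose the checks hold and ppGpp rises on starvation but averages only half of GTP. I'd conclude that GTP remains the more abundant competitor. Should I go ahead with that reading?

Your comparison depends on ppGpp and GTP reaching the detector with known efficiencies throughout the series. Harvesting could let ppGpp decay, and acid can hydrolyse it, but filtration straight into cold acid limits both, and your spike recoveries should expose chemical losses during freeze-drying. Detector response is little concern because both compounds share the guanine chromophore and have their own calibration curves.

The weaker link is that those curves and recoveries describe a new column. Over 140 extracts, phosphate and ion-pair reagent can wear the silica, while metals accumulate on the packing and frits. With its two pyrophosphate groups, ppGpp can bind such sites more strongly than GTP does. It may then stay on the column or smear into a tail that Chromeleon assigns to baseline, while ATP and GTP still look acceptable. Water and acetonitrile flushes would not reliably remove those sites.

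Your daily checks could therefore pass while ppGpp is increasingly undercounted. Randomization would spread that loss across the groups, preserving the rise on starvation but lowering the average ratio. An average loss of half would be enough to hide equal pools, and a ratio near one half deserves scrutiny because ppGpp can match or exceed GTP during a strong stringent response.

I would hold off on concluding that GTP is more abundant. I am unsure whether your column will deteriorate that much, but fairly confident that the present checks could miss it. Make one change: add ppGpp, from fresh frozen aliquots at a sample-like concentration, to the daily mix, and require its area relative to GTP and its peak shape to match the initial calibration. If the series has already run, inject that mix now and reanalyse some late extracts on a fresh, calibrated column. If the ppGpp response holds and the ratio stays near one half, your reading is reasonable for total extractable pools.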